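Glance at a yeast transport mutant with fluorescent cargo sitting neatly inside its peroxisomes, and you'd say the mutated motif does nothing. You'd be wrong. The cell has so much of the carrier protein that deliveries continue anyway. Make the carrier scarce and the defect appears.

You could misread platelets too. Inhibit their myosin motors a little and they pull far less, yet keep their usual shape, probably because shape needs very little myosin activity. In the yeast, and probably in the platelets, what you see is already at its maximum with room to spare.

Now help me schedule a project.

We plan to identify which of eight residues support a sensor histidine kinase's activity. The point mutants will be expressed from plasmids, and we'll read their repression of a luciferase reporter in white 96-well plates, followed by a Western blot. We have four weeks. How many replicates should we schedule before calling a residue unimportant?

No number will do. Repression is our delivered cargo, our normal shape. A kinase that has lost much of its activity can still repress fully, so more wells just tighten the error bars around a misleading match, and the blot only says that protein is there. We'd discard residues that matter.

So read the reporter early, mark the normal-looking mutants unresolved, and spend the remaining weeks purifying them for direct autophosphorylation assays. Use equal protein, [γ-32P]ATP, wild type and a histidine-to-alanine negative control, sampling while labelling is linear. Put your replicates there, at least three, and call a residue unimportant under these conditions only if that rate is normal too.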